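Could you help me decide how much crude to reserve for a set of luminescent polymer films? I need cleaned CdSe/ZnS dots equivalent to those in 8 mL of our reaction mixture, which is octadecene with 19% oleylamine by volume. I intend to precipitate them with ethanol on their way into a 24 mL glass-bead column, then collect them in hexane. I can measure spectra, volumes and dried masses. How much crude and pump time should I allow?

A quick estimate would count every precipitated dot as captured, and could leave you short of material. Ethanol agglomerates don't adhere to flat slides, as far as the eye can tell. A packed bed may or may not hold them, so there is no yield to budget from. Plan on methanol loading, which leaves the oil as a separate phase and keeps the dots on silanized beads.

1. Obtain nonporous, octadecyl-silanized glass beads of 70–110 μm. Untreated beads aren't wetted by crude under methanol.
2. Swirl some with methanol and a little crude. You want coated beads rather than loose droplets or flocs, although the column is the deciding test.
3. Pack the column and determine VE, the volume that removes 99.5% of an injected dye pulse.
4. Condition with methanol and load 2 mL of crude with methanol at 10 mL/min.
5. Pass 2 VE of methanol, then 0.5 VE of ethanol, which extracts more oil and ligand per volume.
6. Switch to hexane and collect the fluorescent fraction.
7. For feed, waste and product, multiply first-exciton absorbance by dilution factor and volume. Product divided by feed is your recovery, R. Dried waste mass divided by crude mass is your removal.

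Expect both to be near 80%, with fluorescence largely preserved. Those values belong to one formulation with your oleylamine content, so let this first run confirm them. If dots escape during loading, check wetting and try less crude. If they leave in the ethanol, try a shorter wash.

The crude required is 8 mL divided by R. At R = 0.8, that is 10 mL, or five injections of about ten minutes each. Don't combine them, since larger injections would need their own check.

If the first run retains the dots, reserve about 10 mL, adjusted for your measured R, and allow roughly 50 minutes of cycling plus setup.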